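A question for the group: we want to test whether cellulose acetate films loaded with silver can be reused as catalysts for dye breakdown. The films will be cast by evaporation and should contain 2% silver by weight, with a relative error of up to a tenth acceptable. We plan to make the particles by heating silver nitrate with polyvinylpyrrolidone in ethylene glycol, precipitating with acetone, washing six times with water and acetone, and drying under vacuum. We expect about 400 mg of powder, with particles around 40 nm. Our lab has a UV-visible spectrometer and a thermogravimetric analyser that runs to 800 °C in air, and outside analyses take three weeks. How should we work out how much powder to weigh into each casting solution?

The films need 2% silver, and anything from 1.8 to 2.2% will do. Weighing the powder as pure metal would therefore work only if it is at least 90% silver, so I need to consider what else reaches the balance.

Nitrate and unreacted silver ions should leave in the water washes. Ethylene glycol evaporates slowly, but it mixes with both wash solvents, so I expect little to survive six rounds and vacuum drying. Surface oxide on 40 nm particles should add very little mass.

The polyvinylpyrrolidone is harder to dismiss. It controls growth by sticking to silver, so some stays through washing, and it also holds moisture. A compact coat 2 nm thick would add about a third to each particle's volume, but only around 4% to its mass, because silver is roughly nine times denser. That alone would be tolerable. However, the acetone that brings down the particles also precipitates free polymer, and mixed washes could keep returning it to the pellet. Six washes may well be enough, but I cannot tell that from the recipe.

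The UV-visible spectrum would not settle this, since plasmon intensity depends on size, shape and aggregation as well as concentration. Heating in air is more direct. The polymer should burn away, while silver remains as metal, because its oxide decomposes well below 800 °C and it does not melt until about 960 °C. A run costs about 10 mg of the 400 mg and an afternoon, so I see no reason to wait three weeks.

I would run the well-mixed powder to 800 °C in air in an alumina pan and take the final mass over the starting mass as its silver fraction. The powder needed is then 0.02 times the total dry film mass, divided by that fraction. If the residue were 85%, for example, a 1 g film would take 23.5 mg of powder and 976.5 mg of cellulose acetate. I would confirm that the trace reaches a plateau and keep the powder desiccated between analysis and weighing. I am confident this will put the overall loading within your tolerance.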